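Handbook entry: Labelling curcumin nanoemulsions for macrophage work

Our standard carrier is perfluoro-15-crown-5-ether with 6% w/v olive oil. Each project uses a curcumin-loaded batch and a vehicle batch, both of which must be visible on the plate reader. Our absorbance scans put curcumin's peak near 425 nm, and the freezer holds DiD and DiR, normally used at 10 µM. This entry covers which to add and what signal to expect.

1. Try DiR first. Curcumin dims DiD in shared droplets despite their distant spectra, yet leaves DiR essentially unchanged.
2. Prepare loaded and vehicle batches for each dye, matching oil, cosolvent and processing, because composition also affects brightness.
3. Resuspend and read triplicate twofold dilutions, neat to 1:16, at fixed gain so that signals are comparable.
4. Calculate R = (loaded − blank)/(vehicle − blank) to measure dimming. Expect DiD below 1.
5. Accept a dye only if R matches 1 within batch variation, since evidence for this ranking is limited. Otherwise, calibrate each formulation separately.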